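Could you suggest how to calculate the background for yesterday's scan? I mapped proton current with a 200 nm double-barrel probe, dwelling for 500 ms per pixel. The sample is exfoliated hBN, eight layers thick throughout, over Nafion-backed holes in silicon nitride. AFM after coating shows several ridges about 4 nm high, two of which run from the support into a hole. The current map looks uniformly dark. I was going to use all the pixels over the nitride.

Pooling every supported pixel is the standard choice, and it goes wrong when a proton-permeable crystal has wrinkles leading to a hole. In monolayer hBN, protons can apparently cross the sheet and pass along the cavity underneath, adding real current to the supposed blank.

Your flake is eight layers thick, however. Transport is already undetectable at about four, even at strained rims. Protons cannot get through to the cavities under your ridges, so go ahead as you intended.

1. Average the last 100 ms of each dwell, after checking that the current has settled by then.
2. Use the current between the barrels to confirm meniscus contact, and drop failed landings.
3. Pool all remaining pixels over the nitride, including those on ridges, and report their mean and standard deviation. Expect instrument noise, roughly 10 fA on a quiet setup.
4. Confirm that bare Nafion gives a large current, so you know that the circuit works.

The covered holes should read the same as the support. There is no need to trace or mask the ridges for this flake.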